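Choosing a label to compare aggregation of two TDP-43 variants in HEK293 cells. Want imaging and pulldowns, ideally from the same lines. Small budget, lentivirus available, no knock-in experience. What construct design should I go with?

I'd use full-length TDP-43 with a single C-terminal HA tag on a short flexible linker, in an all-in-one doxycycline-inducible lentiviral vector. HA works well for both immunofluorescence and pulldowns, is less likely than GFP to alter aggregation, and in that position also detects C-terminal fragments.

Expression level matters most, because excess TDP-43 aggregates and is toxic by itself. Transduce both variants and a wild-type control at an MOI of about 0.3, select pools, and make two or three independent sets. Titrate doxycycline from roughly 1 to 500 ng/mL for 24 to 72 hours, aiming for matched, near-endogenous levels on a total TDP-43 blot. Use tetracycline-free serum.

Check that tagged wild type is mainly nuclear, and confirm your key result with untagged constructs, since the tag sits beside the aggregation-prone domain. Always blot the urea-solubilized RIPA pellet too, because pulldowns from cleared lysate miss much of the aggregated protein.

If you need live imaging or FRAP, use monomeric EGFP with anti-GFP nanobody beads instead, and validate it against the HA lines. If a neighbor has Flp-In T-REx 293 cells, they make matching expression easier, with no CRISPR required.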